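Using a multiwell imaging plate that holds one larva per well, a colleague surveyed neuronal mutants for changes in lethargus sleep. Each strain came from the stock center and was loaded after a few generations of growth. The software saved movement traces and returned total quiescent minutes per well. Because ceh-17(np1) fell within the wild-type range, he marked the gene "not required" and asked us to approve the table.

Each well's total reflects every variant the animal carries, summed over many bouts of rest and movement. A sleep mutation paired with a suppressor can therefore score as normal, however many wells are filled. The ceh-17(np1) stock is such a case. It carries fln-2(ot611), and outcrossing uncovers a quiescence deficit. We cannot approve that entry until he does the following.

First, he should genotype fln-2 by allele-specific PCR or sequencing across the panel, including controls and males kept for crosses. He should backcross the ceh-17 stock to verified wild type, confirming that np1 stays and ot611 goes. Wild type, original stock and outcrossed mutant should then share each plate. This is the essential repair.

Next, he should check the scoring. A workable scheme subtracts images taken two seconds apart and treats change under 1% of body size as quiescence. Still runs exceeding six seconds count as sleep bouts, and everything else counts as motion. Small wells can themselves induce sleep, so he needs paralyzed worms and awake larvae to validate the thresholds.

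He should report the share of quiescent frames per ten-minute window, together with lethargus length, bout durations and transition counts. Activity outside lethargus will reveal general locomotor problems.

Finally, he should plot sleep duration against preceding motion duration and fit this mixed model:

sleep duration ~ genotype × preceding motion duration + (1 | animal)

The interaction tests whether mutants extend sleep after prolonged movement as wild type does. Both ceh-17 backgrounds are impaired in this respect.

Blaming fln-2 specifically would require adding ot611 back alone, since crosses remove other variants too. Rescue or an independent allele would support the gene assignment. Implicating the ALA neuron takes cell-specific manipulation, as ceh-17 is also expressed in SIA neurons. He should not assume that his other negatives are masked, and those in verified, matched backgrounds remain informative.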